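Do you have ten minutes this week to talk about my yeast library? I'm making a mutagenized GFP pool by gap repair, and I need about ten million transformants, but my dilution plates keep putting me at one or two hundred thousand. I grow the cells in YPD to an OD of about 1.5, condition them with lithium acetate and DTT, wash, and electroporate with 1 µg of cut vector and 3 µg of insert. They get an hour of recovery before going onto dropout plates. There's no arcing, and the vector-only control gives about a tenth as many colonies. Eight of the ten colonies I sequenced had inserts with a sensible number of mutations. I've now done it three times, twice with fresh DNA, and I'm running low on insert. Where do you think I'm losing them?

You're most likely losing them at electroporation, since your control and sequencing suggest that gap repair works. Before spending more insert, electroporate 100 ng of intact plasmid. Fewer than about 10⁵ colonies per µg points to the cells or pulse. Plate dilutions on YPD before and after pulsing to measure survival too.

1. The cells may be insufficiently competent. Harvest about 100 ml after at least two doublings, condition for 30 minutes at 30°C in 0.1 M lithium acetate with fresh 10 mM DTT, and then keep everything ice cold. Wash and resuspend to about 1 ml in 1 M sorbitol with 1 mM calcium chloride.
2. The pulse or recovery may be wrong, even without arcing. Use 400 µl in a 2 mm cuvette at 2.5 kV, 25 µF and 200 Ω, expecting roughly 3 to 4.5 ms. Recover immediately in equal parts YPD and 1 M sorbitol. Very low survival points here.
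3. If the plasmid transforms well, DNA is probably limiting. Use 4 µg vector and 12 µg desalted insert per cuvette, with 40 to 50 bp overlaps.

Reamplify your remaining insert with a high-fidelity polymerase, using plenty of template to preserve diversity. Once you reach a million per cuvette, pooling ten gets you there. If we talk, bring your time constants and plate counts.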